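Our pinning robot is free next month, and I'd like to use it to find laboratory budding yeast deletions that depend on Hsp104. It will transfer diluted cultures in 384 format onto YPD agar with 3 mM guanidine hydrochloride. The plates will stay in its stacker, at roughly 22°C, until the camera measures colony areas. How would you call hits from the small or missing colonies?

Grow the plates in a 30°C incubator and bring them back only for imaging. At your stacker's temperature, 3 mM guanidine suppresses colony growth on rich agar even in wild-type laboratory yeast, sometimes to nothing. Pinning by robot leaves the cells facing that same combination of drug and temperature. Small colonies would be unreliable hits, and normalizing to the plate median cannot rescue an array that has barely grown. At 30°C, the dose has little effect on wild type.

Pin each source plate onto a pair of YPD plates from one batch, one with 3 mM guanidine from a water stock and one without. Scatter wild-type positions across the array and keep the pairs together during incubation.

After your usual edge correction, divide each strain's treated area by its untreated area. Expect the wild-type ratios to lie near one. Call as hits the deletions whose ratios at 30°C fall reproducibly below the wild-type range, and take those into a test with an HSP104 deletion or dominant-negative allele.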